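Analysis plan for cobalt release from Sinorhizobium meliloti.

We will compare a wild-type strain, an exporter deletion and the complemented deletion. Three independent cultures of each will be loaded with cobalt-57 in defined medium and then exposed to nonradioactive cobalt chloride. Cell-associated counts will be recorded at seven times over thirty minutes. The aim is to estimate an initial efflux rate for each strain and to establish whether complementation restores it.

Radioactivity reports only the labeled metal, while the cells respond to all the metal they receive. A chase near the inhibitory level can overload them unseen, so that ten times more chase yields tracer efflux lower by a third or more. One high concentration for all strains could therefore confound genotype with overload.

Dose selection will come first. We will determine the cobalt concentration that halves growth (IC50) separately for all three strains, since losing exporters can shift it by more than two orders of magnitude. Chases will be about 0.03, 0.1 and 0.3 times each IC50, provided they remain in large excess over tracer. Every run will include unchased cells.

Total cellular cobalt will be measured by ICP-MS before and after each chase, in parallel nonradioactive cultures. Cobalt has only one stable isotope, so enriched-isotope loading is unavailable and retained label will come from the counts.

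Residual tracer uptake will be estimated as (Km + L)/(Km + L + U), where Km is the uptake constant and L and U are the tracer and chase concentrations. Rates will be described as net wherever this is appreciable. A parallel 100 µM EDTA arm will limit uptake without adding cobalt, although it will not necessarily speed label loss.

Each curve will be fitted to C(t) = C0 × exp(−kt). We will report the initial rate k × C0 together with k and the fraction retained, flagging fits whose C0 exceeds the measured load, as these overstate the rate.

Any dose at which label loss slows while total cobalt rises steeply will be classed as overload, and the strain comparison will use a lower one. We will not infer decreased total export from it, because tracer flux also depends on the labeled fraction of the exportable pool.

These precautions derive from sparse evidence on zinc, mainly in metal-replete cells. Our dose series will test their relevance to cobalt without presuming a slowdown in any strain.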